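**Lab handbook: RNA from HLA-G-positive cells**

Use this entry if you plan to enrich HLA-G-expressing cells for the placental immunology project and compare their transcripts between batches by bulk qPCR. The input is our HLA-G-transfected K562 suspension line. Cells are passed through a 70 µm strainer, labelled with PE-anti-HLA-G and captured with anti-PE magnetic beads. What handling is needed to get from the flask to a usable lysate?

With digested first-trimester villi, these reagents can also recover multinucleated syncytiotrophoblast fragments, so those eluates need a nuclear-stained aliquot inspected before bulk lysis. K562 is a leukemia line, and the flask contains no placental syncytium. The standard procedure applies.

1. Count the cells and check viability, because dead cells bind beads nonspecifically and yield poor RNA.
2. Strain the suspension so that clumps do not block the column.
3. Label with antibody and then beads, keeping the cells cold and washing after each incubation to limit background.
4. Load the column on the magnet and wash as the manufacturer directs, to remove unlabelled cells.
5. Elute away from the magnet and measure the PE-positive fraction by flow cytometry, since unequal enrichment could look like an expression difference between batches.
6. Record the yield, so that you use enough lysis buffer and do not overload the RNA column.
7. Pellet and lyse the whole remaining eluate promptly to preserve its RNA, without adding a size separation.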